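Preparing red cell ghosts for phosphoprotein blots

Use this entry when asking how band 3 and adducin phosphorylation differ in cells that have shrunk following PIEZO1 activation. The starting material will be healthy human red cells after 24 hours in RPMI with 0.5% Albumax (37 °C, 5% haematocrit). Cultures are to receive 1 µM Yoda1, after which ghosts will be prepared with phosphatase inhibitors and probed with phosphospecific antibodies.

1. Set up Yoda1 and DMSO flasks for 15 minutes, 6 hours and 24 hours. A short signalling time course alone misses measurable dehydration, which takes approximately 6 hours in this medium.

2. Reserve intact cells for osmotic fragility before every lysis. Shape and calcium change within minutes, so neither proves shrinkage, and a later aliquot cannot establish hydration at harvest.

3. Verify the drug and fragility assay in saline, where dehydration is fast. Incubate fresh, washed cells (2.5% haematocrit, 37 °C, 30 minutes) with 1 µM Yoda1 or DMSO in 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4.

4. Check that late shifts toward lower tonicity reflect water loss. Weigh spare pellets before and after overnight drying at 80 °C, then use flame spectroscopy to see whether potassium loss outweighs sodium gain.

5. Label each lane with its own hydration result, since phosphorylation may change before volume does. Describe a band as accompanying shrinkage only when that harvest shows dehydration against its DMSO partner.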